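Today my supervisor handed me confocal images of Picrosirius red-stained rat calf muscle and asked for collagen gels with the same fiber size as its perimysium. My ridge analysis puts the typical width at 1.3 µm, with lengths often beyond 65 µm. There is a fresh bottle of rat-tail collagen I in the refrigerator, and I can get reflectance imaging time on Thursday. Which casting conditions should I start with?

Fiber dimensions depend on how crowded collagen is while it assembles. At 100% fractional volume occupancy, 8 kDa polyethylene glycol (PEG) produces perimysium-sized bundles, which chilling to 4 °C probably won't achieve. Longer PEG chains give smaller fibers, possibly through viscosity, and uncrowded gels give the smallest.

So I'll combine equal parts of neutralized collagen at 2.25 mg/mL and 8 kDa PEG at about 400 mg/mL in PBS, allow an hour at 37 °C, and rinse twice. The supporting evidence is slim, so Thursday's images must confirm the match.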